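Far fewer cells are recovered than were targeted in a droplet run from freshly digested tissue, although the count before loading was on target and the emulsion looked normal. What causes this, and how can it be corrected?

Most likely the count overstated the number of intact cells. Fresh digests contain debris, red cells and dying cells that counters score as cells, especially with trypan blue. Count with AO/PI, aim for over 80% viability, and add debris removal, red cell lysis or dead cell removal as needed. Check the loading table too, since only about 60% of loaded cells are recovered with 10x v3.1.

Next, cells may have died, clumped or settled after counting. Digest more gently, keep them on ice in PBS with 0.04% BSA, filter before counting, and load within 30 minutes, mixing just beforehand. Wash twice, since leftover enzymes or EDTA can impair reverse transcription.

Finally, cells with little RNA, particularly neutrophils, may have been captured but not called.

Start with the barcode rank plot. A sharp knee with too few cells suggests overcounting or settling. A blurred knee with a low fraction of reads in cells suggests lysis. A second shoulder below the cutoff suggests uncalled cells, which you may rescue by rerunning Cell Ranger with force-cells and checking their markers.

If the tissue stays fragile despite these changes, switch to nuclei or a fixed-cell workflow. Loading more of a poor suspension mostly adds background.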